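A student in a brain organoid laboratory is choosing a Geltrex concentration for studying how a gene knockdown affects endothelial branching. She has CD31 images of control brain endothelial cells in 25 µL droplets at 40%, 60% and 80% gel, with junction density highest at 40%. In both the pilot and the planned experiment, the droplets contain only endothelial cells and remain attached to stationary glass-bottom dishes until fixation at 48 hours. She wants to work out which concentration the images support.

Begin with how a junction enters the data. Cells spread through the gel, meet and connect. Junction density is the number of those branch points divided by the imaged area, so it reflects how readily cells organize in that gel over 48 hours.

This quantity predicts a later experiment if networks arise there by the same route and the gel stays intact. Both conditions can fail for floating droplets shaken around organoids. Degrading gel delivers cells to a tissue surface, giving them another place to connect, while agitation breaks soft droplets. Those cultures therefore start at 80%, with 60% already borderline for stability.

Here, the droplets contain no tissue and stay on stationary glass, exactly as in the pilot. Both conditions hold, so she should choose the concentration with the best measured networks, which is 40%.

Each droplet needs 0.40 × 25 = 10 µL of Geltrex and 15 µL of cold cell suspension. She should keep the pilot's cell density and gel lot, then compare junction density between knockdown and control cells across independent preparations.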